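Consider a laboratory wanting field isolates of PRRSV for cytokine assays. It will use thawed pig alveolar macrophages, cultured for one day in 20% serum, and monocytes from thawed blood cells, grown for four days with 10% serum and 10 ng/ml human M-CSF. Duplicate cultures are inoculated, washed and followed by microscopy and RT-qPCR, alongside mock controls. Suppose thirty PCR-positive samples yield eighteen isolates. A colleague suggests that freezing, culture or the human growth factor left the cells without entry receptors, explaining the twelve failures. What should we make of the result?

We first ask what the suggestion would require. PRRSV depends on CD163 for infection, so both cell preparations would need to have largely lost it or never acquired it. Yet alveolar macrophages are naturally rich in CD163 and remain permissive after freezing and a day in culture. Human M-CSF is active on pig monocytes, and several days of differentiation promotes CD163 expression. More directly, eighteen isolates grew, which we could not have obtained from cells lacking the receptor.

We also have no reason to expect thirty successes. PCR detects RNA from inactivated virus as readily as from infectious virus, and field samples often contain little that is viable after collection, transport and storage. We would expect the failures to cluster among samples with high Ct values or poor handling histories.

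We therefore read eighteen of thirty, or 60%, as an ordinary yield from a working isolation system. The twelve failures most likely reflect too little infectious virus, and we can go on to expand and titrate the eighteen isolates for the cytokine assays.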